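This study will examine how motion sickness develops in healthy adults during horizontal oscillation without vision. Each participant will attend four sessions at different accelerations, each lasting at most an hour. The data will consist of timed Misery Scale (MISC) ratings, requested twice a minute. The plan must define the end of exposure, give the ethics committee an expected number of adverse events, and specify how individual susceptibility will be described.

We will first settle with the committee whether vomiting is tolerable. Ending exposure at mild nausea (MISC 6) does not reliably prevent it, because retching or vomiting can follow within 30 seconds, sometimes after apparently stable ratings. If it is not tolerable, exposure will end at the first rating of at least 5, or at least 4 if avoidance takes priority over data. Both are unvalidated precautions. Under every rule, participants will report changes without waiting to be asked.

If an endpoint of 6 is approved, retching and vomiting will be listed as expected events. Projected cases will equal enrolment multiplied by risk, taken as about one quarter per person over four sessions and 6–25% for a single session. Consent and cleaning provision will use the upper end. We will assume that nearly everyone reaches 6 within the hour at 1.5–2.5 m/s², and about two thirds do at 1 m/s².

Each person's ratings will be fitted with MISC = a·t^b, where t is exposure time. An exponent above 1 will flag acceleration, for which forecasts are poorest, but smaller exponents will not count as evidence of safety. No forecast will justify longer exposure, since accumulation models with fast and slow pathways level off by construction.

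For steadily rising responses, susceptibility will be summarised as final MISC divided by exposure time. Model fits to early symptoms will require ratings up to at least 3, as those ending at 2 say little about susceptibility.

The planning rates have a narrow basis, chiefly susceptible young men moved fore and aft at 0.3 Hz, so a pilot will check our rule. Recording will continue after motion ends to capture late events. We will report cases per participant and per session and lower the threshold if necessary. If none occur among n participants, we will report an approximate upper 95% risk limit of 3/n.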